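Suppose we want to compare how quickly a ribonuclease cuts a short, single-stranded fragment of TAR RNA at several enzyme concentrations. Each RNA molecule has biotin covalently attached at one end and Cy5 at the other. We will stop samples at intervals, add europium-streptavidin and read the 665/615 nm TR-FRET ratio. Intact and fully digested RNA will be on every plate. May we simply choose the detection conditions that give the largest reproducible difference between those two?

Begin with what holds the dyes together. Streptavidin places europium at one end of an intact strand, and the covalent backbone keeps Cy5 nearby. Cutting lets the ends separate, which removes the transfer.

Let f be the fraction intact, H the ratio for intact RNA and L the ratio for digested RNA. Within the linear range, a sample gives R = fH + (1 − f)L. Therefore f = (R − L)/(H − L). For a given amount of noise in R, widening H − L makes f more precise.

A binding assay needs an additional term, because separate partners can produce signal that doesn't depend on their binding site. With Tat peptide and TAR, that term is large under biotin-streptavidin detection. Tags must then be chosen with labeled mutants and unlabeled competitors before brightness is considered.

Here both labels belong to one molecule, and no peptide-RNA recognition is being inferred. Whatever signal survives cutting is already included in L. Use europium-streptavidin, choose the widest reproducible window within the linear range, and obtain rates from f over time.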